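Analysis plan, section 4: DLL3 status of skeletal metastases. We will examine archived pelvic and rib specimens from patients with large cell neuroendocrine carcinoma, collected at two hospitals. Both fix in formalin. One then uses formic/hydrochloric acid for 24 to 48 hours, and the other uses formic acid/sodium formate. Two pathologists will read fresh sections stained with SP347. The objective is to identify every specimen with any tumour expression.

Calls will depend on processing and staining pattern together, because prolonged strong acid can generate false membranous signal as well as reduce true signal. We will retrieve each specimen's decalcifier and exposure time, and record cytoplasmic and membranous staining separately.

Granular cytoplasmic staining will count as positive. Membranous-only staining after prolonged formic/hydrochloric acid will be indeterminate regardless of extent, entering neither the positive nor the negative set until undecalcified tumour resolves it.

Buffered formic acid appears gentler, but evidence is sparse. We will check both processes using known negative and expressing material against formalin-only counterparts.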